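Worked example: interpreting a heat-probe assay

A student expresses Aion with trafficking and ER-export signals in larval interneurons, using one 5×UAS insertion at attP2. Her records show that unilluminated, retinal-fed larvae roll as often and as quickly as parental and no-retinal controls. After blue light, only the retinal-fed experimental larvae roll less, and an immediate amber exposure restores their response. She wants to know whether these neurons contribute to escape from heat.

Efficiently trafficked silencers can mislead when strong expression, as from 20×UAS, impairs behaviour before activation. Here expression is modest and the unilluminated animals match their controls, so there is no reason to rebuild the line or discount its baseline.

She should analyse the assay in the ordinary way. She subtracts the fraction rolling after blue light from the fraction rolling without it, compares that drop with the corresponding control changes, and reports confidence intervals. A reversible reduction confined to the experimental animals supports a role for these neurons in escape, even though some rolling remains.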